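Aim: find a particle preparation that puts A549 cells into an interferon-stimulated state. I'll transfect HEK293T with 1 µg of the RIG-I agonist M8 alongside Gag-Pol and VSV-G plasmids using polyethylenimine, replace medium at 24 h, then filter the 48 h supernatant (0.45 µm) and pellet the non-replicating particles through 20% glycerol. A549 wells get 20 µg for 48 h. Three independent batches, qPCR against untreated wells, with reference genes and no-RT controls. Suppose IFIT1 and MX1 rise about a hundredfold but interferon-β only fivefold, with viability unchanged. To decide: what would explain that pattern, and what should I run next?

Timing readily explains the gap between these transcripts. RIG-I activation produces an early burst of interferon-β mRNA that subsides, while secreted interferons sustain IFIT1 and MX1 across the culture. MX1 particularly indicates interferon signalling, including interferon-λ.

Untreated wells lack viral proteins, plasmid DNA and polyethylenimine as well as M8, so those contributions do not cancel. However, A549 cells respond strongly to triphosphate RNA and relatively weakly to DNA and most Toll-like receptor ligands. Such background could add a little, but is unlikely to sustain hundredfold induction. Interferon from producer cells is another possibility, although the medium change and glycerol cushion should remove most soluble protein. Neither would undo the finding that the preparation stimulates the cells.

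The preparation therefore meets the aim, most likely through M8 triggering an interferon pulse that has largely passed by 48 hours. The next run should sample at about 6, 12, 24 and 48 hours, measuring secreted interferon-β and interferon-λ alongside the transcripts. Matched empty particles and particles made with dephosphorylated M8 would confirm attribution to the cargo, while an M8 preparation made without Gag-Pol and VSV-G would show whether delivery requires particles.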